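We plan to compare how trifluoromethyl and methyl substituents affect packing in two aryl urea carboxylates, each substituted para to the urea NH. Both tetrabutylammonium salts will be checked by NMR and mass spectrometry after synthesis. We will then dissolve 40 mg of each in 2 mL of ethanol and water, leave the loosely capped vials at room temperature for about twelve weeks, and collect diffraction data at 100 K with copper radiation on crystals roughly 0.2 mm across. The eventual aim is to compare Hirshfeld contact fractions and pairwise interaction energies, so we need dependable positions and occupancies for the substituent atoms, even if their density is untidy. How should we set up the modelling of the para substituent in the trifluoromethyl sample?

An aryl trifluoromethyl group often shows rotational disorder, so the usual model has two orientations with complementary occupancies and similarity restraints. Cooling to 100 K reduces motion without necessarily removing that disorder. Copper radiation suits these light-atom crystals, and absorption at 0.2 mm is routinely correctable.

That model presumes, however, that the substituent is still trifluoromethyl. NMR and mass spectrometry establish this before twelve weeks in aqueous ethanol, and say nothing about the crystal eventually picked. Most aryl trifluoromethyl groups would survive, but this one is para to an NH in a salt with a basic carboxylate. Deprotonation at that nitrogen, or urea cleavage to the aniline, could promote fluoride loss through an aza-quinone methide, with hydrolysis then giving a carboxyl group. The conditions are mild, so this is only a risk, but the exposure is long and a minor product can crystallise preferentially.

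Refinement might not expose the mistake. Oxygen and fluorine scatter similarly, and restrained, partly occupied fluorines can absorb the density of a carboxyl group while appearing merely disordered. The resulting contact fractions and energies would describe the wrong molecule.

The two possibilities differ in their unbiased density. Trifluoromethyl gives three lobes or a ring, with bonds near 1.33 Å and F–C–F angles near 106°. A carboxyl group gives two peaks coplanar with its carbon and the attached ring carbon, at about 1.21 to 1.32 Å, usually with short hydrogen bonds.

The plan is therefore to establish identity before imposing disorder, with two checks. First, inspect the difference map with the terminal atoms omitted. Second, run fluorine NMR and mass spectrometry on a few washed crystals from the same vial, comparing them with the original data.

If both support trifluoromethyl, refine it with similar C–F and F···F distances and mild displacement restraints, adding a second orientation only where the density requires it, with occupancies summing to one. Otherwise, model the group actually present and regrow the intended salt quickly from dry solvent. Intact, rotationally disordered trifluoromethyl is the likelier outcome, though confidence is only moderate until the crystals themselves have been checked.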